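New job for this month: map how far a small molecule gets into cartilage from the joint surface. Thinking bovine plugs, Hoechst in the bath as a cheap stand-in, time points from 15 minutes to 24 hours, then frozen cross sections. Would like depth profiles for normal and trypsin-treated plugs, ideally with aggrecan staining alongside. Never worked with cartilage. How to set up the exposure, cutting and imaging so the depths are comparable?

I'd expose only the articular surface, freeze unfixed and image the sections dry, since wetting can spread Hoechst to nuclei it never reached in the plug and exaggerate the depth. Hoechst is cationic and binds DNA, so aggrecan attracts it and nuclei trap it. If your molecule is anionic, fluorescein is a better cheap stand-in.

Punch 6 mm full-thickness plugs, pairing neighbors from at least three joints. Digest one of each pair, starting with 1 mg/ml trypsin overnight at 37 °C, then stop with soybean inhibitor and wash. Incubate its partner in buffer. Seal the sides and base in snug silicone tubing with grease.

Use a large, stirred bath of 10 µg/ml Hoechst 33342 in PBS at 37 °C, sampling at 15 minutes and 1, 4, 8 and 24 hours. Rinse for seconds, trim off bone, bisect and freeze in OCT immediately. Cut 10 to 20 µm sections from the center, with the blade traveling parallel to the articular surface to avoid dragging dye deeper. Cryotape helps if they curl.

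Warm slides in a closed box with desiccant to avoid condensation, air-dry in the dark, and image without buffer, mountant or coverslip. How much the dye spreads in cartilage is uncertain, so image a spare section before and after wetting. Keep exposure fixed and include undyed plugs, because cartilage autofluoresces blue. Plot intensity per nucleus against depth, since cell density varies, and report the half-maximal depth alongside surface brightness and cartilage thickness. Stain adjacent sections with safranin O to map aggrecan loss, aligning them to the dry images by their edges. Trypsin may reduce uptake while speeding penetration, so dimmer needn't mean shallower.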